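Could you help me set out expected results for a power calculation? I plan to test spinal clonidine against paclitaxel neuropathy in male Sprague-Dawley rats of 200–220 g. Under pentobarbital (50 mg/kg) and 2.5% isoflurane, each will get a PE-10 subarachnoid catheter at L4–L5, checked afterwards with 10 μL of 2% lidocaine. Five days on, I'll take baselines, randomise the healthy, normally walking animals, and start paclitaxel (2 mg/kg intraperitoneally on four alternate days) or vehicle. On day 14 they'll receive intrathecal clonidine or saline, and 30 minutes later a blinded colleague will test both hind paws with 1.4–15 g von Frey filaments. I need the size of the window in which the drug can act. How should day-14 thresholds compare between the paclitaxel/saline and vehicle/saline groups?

The window depends on controls staying near the top of your filament range, so it is worth considering whether the catheter could lower their thresholds by irritating lumbar roots. To shrink the window much, it would have to cause marked, lasting hypersensitivity in a good share of the rats. That is unlikely here. You allow five days of recovery, take baselines after surgery and randomise only healthy animals with normal gait. By testing, the surgery is about 19 days old, and any mild residual effect is shared by both groups.

Four doses of 2 mg/kg paclitaxel normally produce bilateral mechanical hypersensitivity that is well established by day 14, and intrathecal saline should not relieve it. Average the two paws so that each rat contributes one value. A standard deviation of roughly 3 g is a reasonable planning assumption, with many controls reaching the 15 g cutoff. Power the clonidine comparison on the fraction of the window you want to detect. A half reversal of about 4 g would need around 10 rats per group for 80% power at a two-sided alpha of 0.05.

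As rough planning estimates, expect 50% withdrawal thresholds of **12–15 g with vehicle/saline and 3–6 g with paclitaxel/saline, leaving a window of about 8–10 g** in which clonidine can act.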